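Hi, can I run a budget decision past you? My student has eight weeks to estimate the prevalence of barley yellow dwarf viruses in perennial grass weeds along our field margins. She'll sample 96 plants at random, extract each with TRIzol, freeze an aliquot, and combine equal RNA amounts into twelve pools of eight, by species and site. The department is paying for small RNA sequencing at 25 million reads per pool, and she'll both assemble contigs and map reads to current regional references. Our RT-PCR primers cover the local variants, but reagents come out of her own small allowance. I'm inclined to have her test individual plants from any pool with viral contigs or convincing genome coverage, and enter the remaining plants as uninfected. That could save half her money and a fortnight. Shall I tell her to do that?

Random sampling supports a prevalence estimate, and pooling does not bias it provided that every pool containing an infected plant is detected. Sequence divergence is a limited concern, given regional references and assembly as well as mapping. False positive pools would be caught by the individual RT-PCR tests. The only results that never get a second look are the negative pools, each of which would enter eight plants as uninfected.

Those entries assume that an infected plant always yields enough viral small RNA to be seen after eightfold dilution. A depth of 25 million reads is reassuring, but small RNA abundance reflects the host's silencing response as well as the amount of virus. These viruses are confined to the phloem and can persist at low titre in perennial grasses, so some species might yield only scattered reads despite being infected. Because the pools are grouped by species and site, such a failure could erase a whole host's infections and look like a convincing biological difference. Strong coverage in other pools would not reveal it. This is a risk rather than an expected outcome, but the plan contains nothing that could detect it.

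Testing all 96 plants would settle the matter at the expense of the saving. Testing the pooled RNA directly for viral genomes is much cheaper. If half the pools are negative, that means six samples instead of 48, using primers already known to cover local variants.

She should therefore keep the staged design, but run RT-PCR on every sequencing-negative pool, alongside a control made from one weakly positive plant diluted with seven parts of negative grass RNA. Provided that control amplifies, she can test individuals from pools positive by either method and record the rest as not detected. This is very likely to protect the estimate while keeping most of the saving.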